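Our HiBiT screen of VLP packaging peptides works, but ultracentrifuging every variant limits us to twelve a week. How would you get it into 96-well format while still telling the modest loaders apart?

I'd drop the spin and run protease protection directly on clarified supernatant. HiBiT is usually sensitive enough, and removing free cargo matters more for modest loaders than concentrating the particles.

- Seed about 20,000 HEK293T cells per well and transfect 100 ng total DNA from a packaging master mix. Use three wells per variant and fill the edge wells with PBS.
- Change to 120 µL of low-serum, phenol red-free medium the next morning, since serum competes for the protease. At 48 hours, spin the plate at 500 g for 5 minutes and pass the supernatant through a 0.45 µm filter plate.
- Digest 25 µL with proteinase K, starting at 100 µg/mL for 30 minutes at 37 °C. Stop with 2 mM fresh PMSF, add an equal volume of lytic reagent and read in a white plate. Check that added Triton abolishes protection and that the stopped mixture spares a HiBiT spike.
- Measure capsid by ELISA on another aliquot, and HiBiT in the cells, to separate better packaging from higher particle yield or expression.

Every plate needs a strong loader, a modest one, cargo without a packaging peptide, cargo without Gag, and particles without HiBiT. The last gives your true assay floor, since particles may contribute background that medium does not. Subtract buffer from all readings, then subtract that floor scaled to each well's capsid, divide by capsid, and rank against the no-peptide cargo. Keep very bright controls away from dim wells to limit crosstalk.

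Validate first with twelve variants you have already ultracentrifuged, on two separate days. If the modest ones keep their order and clear both the no-peptide control and the untagged particles by about three standard deviations, start screening.

If signal is too low, grow in 24-well plates and precipitate in a deep-well block with 8% PEG 8000 and 0.3 M NaCl overnight at 4 °C, then spin at 1,500 g for 45 minutes. Keep the digestion, because PEG also brings down free protein, and precipitate the untagged particles too, because any particle background concentrates with the signal. Save the ultracentrifuge for confirming hits.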